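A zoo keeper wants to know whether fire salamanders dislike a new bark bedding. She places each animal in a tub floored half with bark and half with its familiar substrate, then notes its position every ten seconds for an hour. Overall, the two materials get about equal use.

**1. The usual reading is "no preference," but why is that unsafe?**

The animals may not have chosen resting places yet. Even a tight confidence interval cannot limit later avoidance.

**2. Would more frequent observations help?

No. They would describe the same hour.

**3. What should she do?**

She should photograph every 15 minutes for 24 hours, using infrared overnight, and compare the animals' individual percentages on bark with 50%. This advice comes from toads, so she should plot cumulative occupancy and continue if it still drifts.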